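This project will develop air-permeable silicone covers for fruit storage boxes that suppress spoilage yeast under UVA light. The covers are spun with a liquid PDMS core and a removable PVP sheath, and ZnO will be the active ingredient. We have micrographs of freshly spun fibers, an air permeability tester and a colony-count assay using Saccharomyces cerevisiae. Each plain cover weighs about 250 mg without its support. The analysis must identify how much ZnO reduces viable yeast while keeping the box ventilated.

**Eligible material.** The dose comparison will use covers that receive ZnO only after curing and washing. Mixing ZnO into the sheath can leave an almost impermeable film, even with only about 1 wt% retained. Fresh micrographs will not count as evidence of open pores, because the sheath supports fibers that may merge when it dissolves. The cause is unsettled, and the evidence is limited to ZnO, silicone and PVP, so every batch will be checked directly.

**Preparation.** Fibers will be spun with plain PVP onto mesh at 100 °C, held at that temperature for 24 hours and rinsed three times in ethanol. Supported covers will then enter 0.25 mg/mL ZnO in isopropanol. Bath volume equals cover mass times the supplied fraction, divided by concentration. Supplies of 4%, 9% and 14% therefore require 40, 90 and 140 mL. Covers will receive 365 nm light at 5 mW/cm² for two hours before rinsing and drying. Retained ZnO will be measured separately from the amount supplied.

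**First endpoint.** Before any yeast assay, we will examine finished covers for fused fibers and record airflow at 100 Pa. Several plain covers will be spun alongside, since nominally identical mats can differ widely. Individual values will be reported, with the independently spun mat as the replicate. Covers that have fused or miss the box's predefined ventilation requirement will fail. Antimicrobial activity cannot reverse that decision, because airtight films can also be active.

**Second endpoint.** For passing covers, log reduction will be calculated as log10 of the count on UV-exposed plain covers minus log10 of the count on equally exposed ZnO covers.

**Decision.** We will select the smallest loading giving adequate suppression with acceptable airflow. If none qualifies, we will not simply raise the supply, since aggregation is expected from about 22%. Any claim about excluding airborne particles will require its own filtration test, as alcohol rinses dissipate electrostatic charge.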